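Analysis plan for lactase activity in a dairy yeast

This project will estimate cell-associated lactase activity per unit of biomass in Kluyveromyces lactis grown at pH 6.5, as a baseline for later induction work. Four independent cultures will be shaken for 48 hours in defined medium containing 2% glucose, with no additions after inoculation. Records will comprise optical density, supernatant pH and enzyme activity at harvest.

Nitrogen will be split between ammonium sulfate and urea, at 2.5 g/L each, so that the acidifying effect of one largely offsets the alkalinizing effect of the other. Ammonium alone would yield activities from acidified cultures. Urea alone raises pH and slows some yeasts, while citrate-phosphate at even about 35 mM can prolong lag near neutrality.

The medium will also contain 20 g/L glucose, required supplements and 1.7 g/L yeast nitrogen base free of amino acids and ammonium sulfate. Buffering will be limited to 14.2 mM disodium phosphate and 2.9 mM citric acid. Because these amounts are interpolated, pH will be verified and corrected before filtration. The medium will not be heated, as urea decomposes.

Evidence in this species rests on one strain. A pilot will therefore compare lag, rate and final density with unbuffered medium, and any added lag will prompt a buffer reduction.

Mean activity will be reported beside initial, midpoint and final pH, with a decline of up to half a unit anticipated. Cells will be washed before assay, since citrate binds metals that lactase needs.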